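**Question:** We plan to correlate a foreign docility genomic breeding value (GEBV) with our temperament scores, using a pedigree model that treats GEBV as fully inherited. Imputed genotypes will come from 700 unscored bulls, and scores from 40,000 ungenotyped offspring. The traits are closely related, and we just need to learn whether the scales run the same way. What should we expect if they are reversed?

**Best answer:** You are setting a noise level by assumption, which sends any unacknowledged noise into the fitted terms. GEBV heritability can be well below one with imputed genotypes, so your genetic variance may be inflated and your correlation shrunk.

To mislead you, however, that would have to change the sign. The expected shrinkage multiplies the correlation by roughly the square root of GEBV heritability, which is positive: even at 0.4, about two-thirds remains. An omitted residual covariance could shift the numerator, but none of your animals has both records, so there is none to fit.

Expect a negative correlation if the scales are reversed. Run the model as planned and read off the sign.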